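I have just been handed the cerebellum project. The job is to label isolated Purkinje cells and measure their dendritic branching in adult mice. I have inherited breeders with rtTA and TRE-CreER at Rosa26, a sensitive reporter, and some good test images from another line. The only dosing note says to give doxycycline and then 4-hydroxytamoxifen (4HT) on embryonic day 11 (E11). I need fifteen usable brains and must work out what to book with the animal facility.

First, I must get doxycycline into the dams around E3, which means booking daily plug checks. My instinct was E9, since making CreER should not take long. But a Tet promoter left dormant that long can lose inducibility, probably by epigenetic silencing, and I could not buy the labeling back with more 4HT.

The E2–E4 window rests on modest evidence from retina, so I will test E3 against E9 in cerebellum at the same 4HT dose. Both groups will get a provisional 1 mg/mL in water through E12 and one intraperitoneal injection on E11.

I also need doxycycline-only litters. If they show cells, I will dilute the drug or move to E4. Doxycycline from conception plus 4HT will serve only as my positive control, since it loosens timing.

With the start settled, I will titrate 4HT and score brains as blank, traceable, or crowded. If the traceable fraction is p, I need at least 15/p brains from several litters. I should also remember that neighboring labeled cells may have recombined separately.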